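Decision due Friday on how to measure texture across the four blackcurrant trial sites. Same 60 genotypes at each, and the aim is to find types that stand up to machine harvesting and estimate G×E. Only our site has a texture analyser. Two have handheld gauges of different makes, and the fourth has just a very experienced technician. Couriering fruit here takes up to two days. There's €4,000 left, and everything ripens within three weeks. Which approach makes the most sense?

I would buy four identical digital force gauges with lever or screw stands and test fresh fruit at each site. Different methods would confound instrument with site and inflate G×E, while two days in transit can soften genotypes unequally.

- Budget about €750 per set, choosing a 20 N range, peak hold and a flat plate. Confirm delivery before Friday, and keep the rest for labour.
- Crush 20 berries per plot to first burst, at a steady speed and about 20°C, within four hours of picking. Sample each genotype at the same ripeness, record berry weight and keep field replicates separate.
- Train everyone on one video call, check gauges with known weights, and compare one against your analyser on 10 to 15 contrasting genotypes.
- Have the technician define a simple score for tearing and leakage when berries are pulled from the strig, and use it everywhere, since clean detachment also matters for machine harvesting.

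If the gauges can't arrive in time, take one existing gauge and a stand between sites, provided distances and ripening dates allow. Failing that, courier chilled fruit to your analyser and test everything, including your own, 48 hours after picking, accepting that this measures stored fruit.

If any site is machine harvested, record the percentage of burst berries there to check that your test predicts real damage.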